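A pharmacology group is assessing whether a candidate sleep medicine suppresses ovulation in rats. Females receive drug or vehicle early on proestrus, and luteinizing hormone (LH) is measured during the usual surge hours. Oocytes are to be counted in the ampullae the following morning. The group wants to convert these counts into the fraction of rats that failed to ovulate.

Start with how a count arises. Oocytes enter the ampulla at ovulation time t, remain for an interval d, and then travel onward. Collection at time T finds them there only if t ≤ T < t + d.

An empty ampulla thus has three explanations: ovulation never happens, it happens after T, or the oocytes have already left. Flat LH cannot separate these, because it describes only the hours sampled.

Let A be the ampullary count and B the count further down, each summed over both sides. The total is N = A + B, so A = 0 implies N = 0 only when B is also zero. B must therefore be measured. Collect both oviducts intact when controls have ampullary oocytes, tease open the full length wherever the ampulla is empty, and record numbers by position.

The desired fraction is the share of completely searched rats with N = 0, meaning no ovulation detected by T. Downstream oocytes suggest early ovulation, but only indirectly. The supporting evidence is limited and comes from stressed mice, so check timing by collecting earlier in additional rats.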